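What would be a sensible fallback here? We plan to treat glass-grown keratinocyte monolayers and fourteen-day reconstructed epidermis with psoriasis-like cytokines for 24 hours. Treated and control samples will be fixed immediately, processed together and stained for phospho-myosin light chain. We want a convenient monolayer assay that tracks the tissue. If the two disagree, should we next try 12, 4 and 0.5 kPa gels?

Best answer: Uneven loss of phosphoepitopes would be many people's first suspect, but immediate fixation and shared processing make that unlikely.

Your fallback adjusts a single difference between two systems that also differ in organisation. Tuning can only close a gap if the thing being tuned is responsible for it. If the response depends on which attachments carry the signal, every setting may give the same wrong answer.

A softened monolayer still grips matrix and still lacks spinous and granular layers. Inflammation enlarges matrix adhesions while weakening junctions and differentiation, which may explain why phospho-myosin rises in monolayers and falls in stratified epidermis. Whatever the reason, the rise persists from 0.5 to 50 kPa, so expect all three gels to leave you with the same disagreement.

Skip the series and verify the tissue result, which is worth doing because the evidence comes largely from one line. Check for IL-8, CCL20 or IL-36γ induction, with the monolayer rise as further proof of active cytokines. Stain tissue for both phospho-Ser19 and phospho-Thr18/Ser19, looking for lower intensity and broken outlines against its own control. If you find those, keep the myosin assay in tissue. Monolayers can still model junction disruption and nuclear YAP entry, but neither tells you that myosin phosphorylation has increased.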